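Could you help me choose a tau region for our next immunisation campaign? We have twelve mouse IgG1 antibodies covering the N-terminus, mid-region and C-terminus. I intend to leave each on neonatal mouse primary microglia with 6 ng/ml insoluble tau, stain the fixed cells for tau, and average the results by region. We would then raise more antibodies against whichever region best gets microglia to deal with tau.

Your choice depends most on which end of the scale you call good. Expect active antibodies to leave these cells dimmer, at around one-third to two-thirds of control. An antibody unable to engage Fcγ receptors can instead leave them about twice as bright as control. Averaging brightness could steer the campaign towards your weakest binders' effects.

1. Include a matched isotype control in every preparation. Detect tau with a non-mouse antibody whose epitope is distant from that of the antibody being tested, and record spot area per viable cell.
2. Add parallel wells given about 3 µg/ml anti-CD16/CD32, both 1.5 hours before the complexes and along with them. If these finish brighter, a brightness score would misrank receptor-dependent activity.
3. For each unblocked antibody, divide its signal by that preparation's identically stained isotype control and subtract the ratio from one. Only then group by region.

Call the result net lowering of tau staining, since antibodies that keep tau out would do well too. Shortlist the region whose antibodies lower staining most consistently.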